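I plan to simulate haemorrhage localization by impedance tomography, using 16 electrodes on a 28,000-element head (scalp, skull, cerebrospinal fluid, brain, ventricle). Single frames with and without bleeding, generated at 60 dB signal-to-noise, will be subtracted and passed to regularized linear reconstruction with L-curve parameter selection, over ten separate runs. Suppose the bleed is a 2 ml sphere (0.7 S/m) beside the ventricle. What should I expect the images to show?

Expect images dominated by noise, with blobs that change position and sign between runs. Some may hint at a central conductivity increase, but you are unlikely to localize this bleed reliably from single frames.

At 60 dB, noise is 0.1% of the voltage amplitude, and subtracting two independently noisy frames raises it to about 0.14%. The bleed has good contrast with brain, but occupies only around 0.15% of its volume and lies where sensitivity is lowest. The skull limits the current entering, and the surrounding cerebrospinal fluid and neighbouring ventricle divert some of the rest. As a rough estimate, typical voltages will change by one to a few hundredths of a percent, several times less than the noise.

Combining about 200 measurements recovers some of that deficit, but probably only enough for marginal detection, and finding an unknown position is harder. L-curve selection cannot restore the missing information. Light regularization will amplify noise, while heavy regularization will smooth away the deep target.

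The exact margin depends on your drive pattern and how you scale the noise, so first compare the noise-free voltage difference with the noise level, and reconstruct pairs of bleed-free frames as a reference. Then try widely separated drive electrodes and averaging. A hundred frames per state would give about 80 dB, where a broad but repeatable spot becomes plausible.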